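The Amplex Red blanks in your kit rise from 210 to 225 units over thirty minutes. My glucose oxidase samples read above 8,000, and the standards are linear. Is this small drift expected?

Yes, that drift is expected. Amplex Red slowly oxidizes to fluorescent resorufin even without added peroxide, and light, including the reader's excitation light, speeds this up. Your rise of 15 units is less than 0.2% of the sample signal, and with linear standards there is no reason to repeat the run.

Subtract the blank from the matching time point, or subtract its slope if you are calculating rates. Provided your samples fall within the standard range, you can use the results as they are. For future runs, making the working solution fresh and keeping the plate in the dark will keep the background this low.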